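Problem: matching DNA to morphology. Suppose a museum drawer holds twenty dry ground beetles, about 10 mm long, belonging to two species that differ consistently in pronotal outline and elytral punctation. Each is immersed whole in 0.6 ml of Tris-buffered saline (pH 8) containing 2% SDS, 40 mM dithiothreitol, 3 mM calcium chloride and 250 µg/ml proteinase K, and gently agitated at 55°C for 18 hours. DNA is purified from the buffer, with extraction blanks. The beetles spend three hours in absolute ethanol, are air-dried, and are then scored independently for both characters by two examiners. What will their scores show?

Both of your characters are built into the hard cuticle, so the question is whether this buffer can reshape it. The pronotum and elytra consist of chitin embedded in heavily cross-linked, sclerotised protein. Proteinase K does not digest chitin and has poor access to that tanned protein. SDS removes grease and unfolds accessible proteins, while dithiothreitol breaks disulphide bonds, which are not what chiefly holds beetle cuticle together. To change the scores, the treatment would have to remove enough material to blur punctures or alter the pronotal margin. Eighteen hours at pH 8 and 55°C is far too mild for that. The DNA will come mainly from soft internal tissue reached through natural openings and any pin hole.

Digesting muscle and softening joints could loosen an antenna or leg, particularly in an already damaged specimen. With gentle agitation I would expect this to be occasional at most, and it would affect neither character. Removing wax and dirt might slightly change the sheen, but the punctures are physical pits and may even be easier to see once clean.

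Drying is the other possible concern, since thin or newly moulted cuticle can buckle. Mature ground beetles of this size have rigid pronota and elytra that have already withstood drying once, and the ethanol step removes water and helps clear residual detergent. Distortion large enough to make one species resemble the other is very unlikely.

Your two examiners should therefore find the same diagnostic pronotal outlines and elytral punctation that were present before extraction, and sort the twenty beetles into the same two species with complete or nearly complete agreement. Any isolated disagreement is more likely to reflect an awkward specimen or ordinary scoring error than digestion. The beetles should remain usable as morphological vouchers for their DNA extracts.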